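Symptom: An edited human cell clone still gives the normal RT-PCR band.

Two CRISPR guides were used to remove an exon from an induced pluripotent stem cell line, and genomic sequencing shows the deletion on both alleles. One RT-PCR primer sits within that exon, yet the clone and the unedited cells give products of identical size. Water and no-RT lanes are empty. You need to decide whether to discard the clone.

Possible cause: A retrocopy, a spliced message reinserted elsewhere in the genome, may supply RNA bearing both primer sites. No-RT controls cannot reveal that RNA, and the clone may be a true knockout.

Remedy: Keep the cells while you search human assemblies for intronless matches to the mRNA. Digest both products at a site unique to the parent gene, alongside pure parental product as a cutting control. Fragments from unedited cells alone support the knockout. Confirm by sequencing several cloned products. Suspect mixed cells, contamination or incomplete deletion if parental sequence turns up.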